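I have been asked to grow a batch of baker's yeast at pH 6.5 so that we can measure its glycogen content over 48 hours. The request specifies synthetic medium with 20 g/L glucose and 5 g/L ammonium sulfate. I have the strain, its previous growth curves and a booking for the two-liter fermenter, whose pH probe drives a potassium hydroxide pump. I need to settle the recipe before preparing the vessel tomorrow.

Will the ammonium be a problem? It would be in an untitrated flask, where its uptake acidifies the medium and heavy buffering near neutrality delays growth. There I would use 2.5 g/L each of ammonium sulfate and urea with very dilute citrate-phosphate. But this fermenter adds base as the acid appears, so none accumulates, and I have no reason to alter the nitrogen source. I will make the requested medium, calibrate the probe, fill the base reservoir, set the controller to 6.5 and inoculate as usual.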